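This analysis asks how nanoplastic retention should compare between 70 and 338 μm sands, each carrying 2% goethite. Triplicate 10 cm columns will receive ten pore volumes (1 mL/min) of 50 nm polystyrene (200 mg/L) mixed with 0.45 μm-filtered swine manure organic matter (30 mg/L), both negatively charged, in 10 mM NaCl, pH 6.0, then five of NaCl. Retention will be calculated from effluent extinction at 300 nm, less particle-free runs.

The comparison depends on how often particles reach a grain and how much surface is available to hold them. Particles of 50 nm arrive mainly by diffusion, and at equal flow and porosity, filtration theory gives the 70 μm sand a capture coefficient roughly fourteen times larger. It also has about five times the geometric surface area. At pH 6, positively charged goethite provides attachment sites, although manure organic matter will progressively mask them.

One risk is that site blocking erases the difference, since both sands carry the same goethite mass and the particle dose is high. This would require both to exhaust a similar capacity early in the pulse. However, goethite spread over finer grains should be more accessible to particles, and its sites are encountered more often. Blocking should therefore produce rising breakthrough curves and may narrow the gap, but it is unlikely to reverse it.

A second risk is optical. Organic matter absorbs at 300 nm, as does any released goethite, and the particle-free runs correct for these only if polystyrene leaves their elution largely unchanged. The polystyrene should contribute a few tenths of an absorbance unit per centimetre, as a rough estimate, and the organic matter could be comparable. Yet only the change in background caused by the particles escapes subtraction. A 10% change would shift apparent recovery by roughly ten percentage points or less, which matters mainly if the sands behave very similarly. Aggregation could also alter scattering, but two negatively charged components in 10 mM NaCl should remain dispersed.

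The 70 μm sand should retain more nanoplastic, with lower and probably later breakthrough than the 338 μm sand, and the NaCl rinse should release little because the chemistry changes only slightly. The planned calculation is suitable, using each sand's own particle-free run and the background-corrected influent.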